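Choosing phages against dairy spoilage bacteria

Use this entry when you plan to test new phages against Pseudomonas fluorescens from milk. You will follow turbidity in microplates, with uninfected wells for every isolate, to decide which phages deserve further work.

These curves arise as growth raises turbidity and lysis lowers it. Some P. aeruginosa jumbo phages lyse only after controls plateau, so check for that here.

1. Record triplicate 24-hour curves, because the conventional virulence index misses lysis after the plateau.
2. Divide infected by uninfected area at the plateau and at 24 hours. Values below 0.8 indicate suppression, and the first crossing gives speed.
3. Seek single plaques (0.3% top agar for jumbos), since suppression doesn't prove multiplication.
4. If calls agree, use either window. If some are consistently positive only at 24 hours, adopt 24 hours.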